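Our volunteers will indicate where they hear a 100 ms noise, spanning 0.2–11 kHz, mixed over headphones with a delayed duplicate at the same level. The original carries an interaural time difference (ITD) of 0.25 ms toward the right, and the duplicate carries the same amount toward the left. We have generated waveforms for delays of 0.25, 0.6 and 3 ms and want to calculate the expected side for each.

Begin by finding whether one ear's level advantage holds across the entire spectrum, because that decides the side.

For delay D and ITD magnitude T, the right ear receives copies at −T/2 and D+T/2, and the left receives them at T/2 and D−T/2. Two equal sinusoids of frequency f separated by τ sum with gain 2|cos(πfτ)|. The right gain is therefore 2|cos(πf(D+T))|, and the left is 2|cos(πf(D−T))|.

When D = T, the left copies coincide and reach maximum gain everywhere. Every level difference favors the lag, so expect left at 0.25 ms.

At 0.6 ms, the right ear has a null near 590 Hz, which also suggests left. However, the left ear has its own null near 1,430 Hz, and the advantage continues to alternate, apparently leaving little net pull. Expect right, the leading side, here and at 3 ms.

Long-term phase cannot explain that preference, since the arrivals at both ears center on D/2. Yet noise fluctuates deeply after cochlear filtering. Each swell comes first from the original and lingers in the duplicate, so rises tend to carry the lead's ITD and falls the lag's. Emphasizing rises yields this calculation:

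1. Pass each ear's summed signal through gammatone filters covering 0.2–1.5 kHz.
2. Take Hilbert envelopes and phases, and divide the interaural phase difference by 2πf to obtain instantaneous ITD.
3. For each band and ear, convert the envelope derivative to z using its mean and standard deviation during the overlap.
4. Compute 1/(1+exp(−z)) for each ear and multiply the pair.
5. Build weighted ITD histograms over the full stimulus, average across bands and about 100 noise samples, and inspect their shift and skew.

The unweighted overlap histogram should center near zero, and weighting should produce no shift for independent noises. This is a plausible account of perception rather than an established mechanism, so calibrate before reporting angles.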